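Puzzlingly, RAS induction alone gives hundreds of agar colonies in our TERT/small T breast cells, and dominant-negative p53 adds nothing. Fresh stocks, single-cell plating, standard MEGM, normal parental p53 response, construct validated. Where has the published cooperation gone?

My best bet is the MEGM. Continuous EGF, insulin and hydrocortisone can let these cells form colonies despite intact p53, possibly by removing the stress that engages it.

Wash the cells and omit all three from both agar layers and the overlay for three days, with RAS induced, then restore them. Run both lines alongside continuously supplemented wells. Controls should drop while dominant-negative colonies stay plentiful, which may reflect stress tolerance as well as anchorage independence. Timing may need adjusting: if controls stay high, reduce pituitary extract or withhold longer, and if neither grows, shorten withdrawal.

Next, check whether your TERT/small T derivative lost p53 function during immortalisation or selection, which a normal parental response doesn't exclude. Breast cells grown in MEGM also commonly silence p16, so the RB barrier may be weakened too.

Treat the exact cells you plate, with and without the dominant negative, with 10 µM nutlin-3 for 24 hours alongside the parentals. Measure p21 and EdU incorporation. If the cells lacking the construct fail to arrest, sequence TP53 and rebuild from an earlier, responsive passage. Fresh vials from the same bank would share the defect.

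If p53 works, I'd suspect RAS dose, since high expression could hide cooperation. Titrate the inducer, including uninduced wells, and compare RAS levels by blot. Plate fewer cells too, and measure colony size, in case counts have plateaued.

If the lines still match after withdrawal and at low RAS, p53 probably isn't limiting agar growth here. Check which medium the published cooperation used, and whether it was measured in agar or as tumours.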